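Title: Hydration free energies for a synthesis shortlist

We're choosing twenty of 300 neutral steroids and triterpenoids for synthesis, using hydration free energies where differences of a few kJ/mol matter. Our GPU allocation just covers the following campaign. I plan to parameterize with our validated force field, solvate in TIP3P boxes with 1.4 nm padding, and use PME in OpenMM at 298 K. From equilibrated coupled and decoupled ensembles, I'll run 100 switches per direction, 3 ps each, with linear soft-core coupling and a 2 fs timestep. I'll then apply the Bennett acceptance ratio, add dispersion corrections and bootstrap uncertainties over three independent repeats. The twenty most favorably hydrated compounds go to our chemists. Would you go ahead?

Each free energy here comes from the work of inserting or removing a large, rigid solute, so what matters is how much of that work is lost as dissipation. The surrounding choices look sound. Neutral compounds avoid net-charge artifacts, 1.4 nm padding is adequate, and 2 fs is reasonable with constrained bonds to hydrogen. Soft-core coupling handles the endpoint singularity, while the dispersion correction restores attraction beyond the cutoff.

The switching time is harder to defend. A steroid or triterpenoid displaces roughly 15 to 25 waters, and water needs a few picoseconds just to rearrange its hydrogen bonds. In the decoupled ensemble, those waters occupy the space where the fused rings will appear. Insertion over 3 ps forces them out violently, while removal ends before the cavity has fully refilled. As a rough estimate, dissipation could reach many tens of kJ/mol, against a thermal energy of 2.5 kJ/mol.

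The Bennett acceptance ratio tolerates fast switching in principle, but it needs the forward and sign-reversed backward work distributions to overlap. With 100 switches each, they probably will not. The estimate then falls somewhere in the gap, and unequal dissipation in the two directions biases it. That bias should vary with size, shape and hydroxylation, so it need not cancel in a ranking. Three repeats could agree while sharing it, and bootstrapping cannot recover trajectories that were never sampled.

The campaign is very likely to be too unreliable for differences of a few kJ/mol, so two changes are warranted. First, pilot about five diverse compounds with switches from 3 ps to a few hundred picoseconds, choosing a duration that gives overlap and agrees with an equilibrium window calculation. Second, stay within the allocation by screening all 300 with a cheap continuum solvent model, reserving the validated protocol for as many plausible contenders as the remaining time allows.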